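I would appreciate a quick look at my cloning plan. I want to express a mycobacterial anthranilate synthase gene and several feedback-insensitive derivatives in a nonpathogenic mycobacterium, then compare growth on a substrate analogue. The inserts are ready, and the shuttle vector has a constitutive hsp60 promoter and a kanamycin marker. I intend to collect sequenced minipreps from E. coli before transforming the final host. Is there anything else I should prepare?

Your promoter is the detail that matters, because it also fires in E. coli. Deregulated TrpE may exhaust chorismate or accumulate anthranilate there, leaving you with only the wild-type plasmid. Rich broth and omission of the partner subunit offer no assurance.

Prepare electrocompetent mycobacteria now, and make them the first cells your derivative ligations enter.

1. Ligate directionally, include a no-insert control, and exchange the DNA into water.
2. Electroporate most of each reaction, beginning with 2.5 kV, 25 µF, 1,000 Ω and a 0.2 cm cuvette.
3. Select the complete outgrowth on 25 µg/mL kanamycin, allowing three to five days for fast growers or about three weeks for slow ones.
4. Screen by vector-to-insert PCR, picking more colonies if the control plate is crowded.
5. Amplify the promoter and entire insert from positives for digestion and sequencing. Recovering plasmids through E. coli would expose them to the same selection.

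This advice rests on limited, qualitative experience. You can check it by giving DH5α a small aliquot of every ligation, including the wild type.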